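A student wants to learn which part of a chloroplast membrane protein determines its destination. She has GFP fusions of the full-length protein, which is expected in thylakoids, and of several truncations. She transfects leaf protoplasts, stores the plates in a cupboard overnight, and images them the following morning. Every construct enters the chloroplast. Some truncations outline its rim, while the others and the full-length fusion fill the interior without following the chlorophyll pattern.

**1. Can she conclude that none of the constructs carries thylakoid targeting information?**

No, because the cupboard was dark. Import proceeds without light, but delivery to thylakoids can stall and leave a membrane protein in the stroma. Insertion may need the stronger proton motive force of illuminated thylakoids, although this is unproven. The light requirement is known from one overexpressed protein and its truncations, so she must test her own.

**2. How should she establish the full-length protein's destination?**

The essential step is to split washed, transfected cells in W5 between a lit plate and a dark plate for 12 hours at 22 °C. No best intensity is known, so she starts with the growth light. Donors raised on a reversed cycle of 12 hours light and 12 hours dark give more healthy cells, because overnight incubation then matches their day.

She runs a soluble stromal marker under both conditions and co-transfects an inner envelope marker. In roughly 16 cells per condition, she correlates GFP with chlorophyll and with the envelope marker, unmixing GFP from chlorophyll if possible. Chlorophyll correlations near zero suggest stroma, and those around 0.7 suggest thylakoids. Envelope proteins correlate weakly with chlorophyll but strongly with their marker.

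If light shifts the fusion onto chlorophyll without shifting the stromal marker, she trusts the lit plate. If the plates agree, either serves. Proving insertion still requires biochemistry.

**3. Are dark incubations of any use to her?**

Yes, they simplify mapping to a choice between envelope retention and release into the stroma. She must retest stromal truncations in light, since a segment can permit release yet be insufficient for thylakoid delivery. She can also illuminate her existing plates for five hours, though this rescue is less well documented. Adding cycloheximide as illumination begins tests whether protein already made relocates.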